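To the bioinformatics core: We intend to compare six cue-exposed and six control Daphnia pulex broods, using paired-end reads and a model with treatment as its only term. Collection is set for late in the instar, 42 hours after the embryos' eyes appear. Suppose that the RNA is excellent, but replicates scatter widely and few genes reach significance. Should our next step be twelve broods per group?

Reply: Consider first that your replicates share a collection hour within a fast-changing stretch of development. Samples like these can be a mixture of biological states. An even mixture inflates the variance, while a lopsided one biases the comparison.

Here, broods at different distances from molting could bury real cue responses. If exposed broods consistently trail, doubling the numbers would only make false repression of premolt genes more convincing.

I would reanalyze first, because same-age broods can occupy molt sub-stages that differ more than cue and control do. Use the premolt markers kkv and nvd1, together with the expression clusters, to assign each brood a sub-stage. Tabulate these against treatment, compare where both groups are replicated, and add a marker-based phase score to the model. If too few broods match, repeat with spares and add a postmolt collection, where a split is less likely, at roughly 30 or 56 hours depending on clone and temperature.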